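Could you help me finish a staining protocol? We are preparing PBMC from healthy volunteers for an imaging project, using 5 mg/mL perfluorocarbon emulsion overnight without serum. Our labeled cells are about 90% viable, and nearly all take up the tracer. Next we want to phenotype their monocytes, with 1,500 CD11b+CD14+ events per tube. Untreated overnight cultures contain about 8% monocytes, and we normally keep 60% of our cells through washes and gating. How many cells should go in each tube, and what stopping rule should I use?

Most people would divide 1,500 by 0.08 and perhaps triple the answer for safety, arriving at about 56,000 live events. That could give you only a few hundred monocytes. After overnight perfluorocarbon exposure, their measured share can be around a tenth of the control value, despite low-attachment plastic and scraping. Your good viability and uptake describe only the cells you recovered.

Here is the plan I would follow.

1. Verify the 8% in unlabeled cells given identical medium, culture time and harvesting.
2. Multiply that baseline by 0.06–0.12. You should anticipate roughly 0.5–1% monocytes in labeled tubes.
3. Size the run on 5% of baseline, which is the change that matters most. You need 1,500 / (0.08 × 0.05) = 375,000 live events.
4. Allow for dead cells and handling. This gives 375,000 / (0.90 × 0.60), or about 700,000 cells per tube. Stop acquisition on 1,500 monocytes if your software allows it.
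5. Split cells from several volunteers into labeled and unlabeled cultures, reproducing any shipping delay. Divide each labeled frequency by its control, and substitute a value a little below the smallest ratio for 0.05. The starting figure has limited support, so your own ratios take priority.
6. Check recovery separately by calculating absolute monocyte numbers in both arms. Examine the emptied flasks, rinse them with cold EDTA, and stain the released cells. Put CD33 and HLA-DR in the panel too.

The cause remains uncertain. Finding monocytes in the rinse supports sticking, whereas finding the expected number by CD33 and HLA-DR, with weak CD14, supports loss of the marker. These checks are diagnostic, and there is no proven harvesting remedy. If cells have been left behind, the phenotype you report may not represent the original population, however many events you collect.

Keep this correction for the CD11b+CD14+ gate. Lymphocytes shift only modestly, and total CD11b+ and CD11b+CD16+ cells follow no consistent pattern.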